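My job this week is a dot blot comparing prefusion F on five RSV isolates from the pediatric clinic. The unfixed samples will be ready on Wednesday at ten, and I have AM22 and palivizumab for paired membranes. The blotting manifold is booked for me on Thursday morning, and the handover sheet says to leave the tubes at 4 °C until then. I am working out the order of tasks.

I will keep the tubes at a controlled 20 °C and blot them promptly on Wednesday, which means changing the booking. Many patient isolates are less stable when refrigerated. By Thursday, a sensitive one could have lost much of its AM22 binding with its palivizumab spot unchanged, and I would mistake storage damage for naturally scarce prefusion F. Waiting a day at 20 °C would cost some signal too. Sensitivity varies and the conformational evidence is limited, so I will refrigerate an isolate only after checking a full-length hold against fresh material.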